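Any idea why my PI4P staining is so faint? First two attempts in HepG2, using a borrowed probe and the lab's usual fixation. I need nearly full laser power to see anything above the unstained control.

My best bet is the lab's usual protocol, particularly if it includes Triton, methanol or acetone. These extract PI4P, leaving little to stain. Assuming your probe is a purified protein or antibody, I'd ask the lender which, then consider these causes in order.

1. The lipid is being lost. Fix in prewarmed 4% methanol-free formaldehyde with 0.2% glutaraldehyde for 20 minutes, quench with 50 mM ammonium chloride and use 0.5% saponin in the block for 45 minutes on ice. Recombinant P4C goes straight into the block at 500 nM. Otherwise, stain for an hour afterwards. Wash without detergent, including Tween, and keep everything cold until you have postfixed for ten minutes in 2% formaldehyde to hold the probe in place.

2. The conditions don't suit the pool you want. With that saponin protocol, P4C should show plasma membrane, Golgi and endosomes together, but the antibody largely misses the Golgi. For Golgi PI4P with the antibody, fix in 2% formaldehyde for 15 minutes, quench and permeabilise with 20 µM digitonin for five minutes. Block, stain and wash without detergent, then postfix for five minutes.

3. The probe is too dilute or has deteriorated. Ask the lender for a fresh aliquot and their working concentration, then try half, one and three times that. If it's the common anti-PI4P antibody, check that your secondary recognises mouse IgM.

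4. The imaging settings are wrong. Confirm the fluorophore, laser and filter, and check a known bright slide in that channel.

The quickest test is to run your current protocol beside the saponin one for P4C, or the digitonin one for the antibody, with the same probe dilution, adding the lender's own cells if possible. For other probes, try both. Success looks like a clear Golgi signal near the nucleus at ordinary laser power. If only the new protocol works, extraction was the problem. If everything stays faint and the microscope checks out, suspect the probe. Seed the HepG2 sparsely on collagen, since clumps stain poorly.

Once you have signal, check that it falls at the Golgi after 30 minutes with a PI4KIIIβ inhibitor such as 1 µM PIK-93, expecting only a partial drop. If staining still fails, transfect GFP-P4M and image dim cells live, which bypasses fixation altogether.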